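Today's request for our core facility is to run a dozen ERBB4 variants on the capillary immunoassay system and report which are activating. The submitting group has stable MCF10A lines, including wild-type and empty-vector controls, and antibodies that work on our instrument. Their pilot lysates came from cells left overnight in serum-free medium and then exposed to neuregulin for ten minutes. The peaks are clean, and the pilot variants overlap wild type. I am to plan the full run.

My first decision concerns what happens to the cells before I get them. Capillaries can only measure differences present in the lysate, and this preparation can leave activating ERBB4 variants as phosphorylated as wild type and no more. Better precision won't fix that. I want samples taken after the same long EGF withdrawal that would reveal a growth advantage.

I'll ask for young stocks with expression rechecked, plus an S303F line to serve as a known activator. Everything should be seeded at low density in complete medium. One day later, the group should wash the cultures and begin eight days without EGF, leaving in the 10% serum and other supplements. Each line needs two arms, one without ligand and one with 50 ng/mL neuregulin-1β for the whole period. Medium changes must coincide across wells.

From the final lysates I'll measure phospho-ERBB4, total ERBB4 and a loading control within the instrument's linear range. My score will be the phospho peak area over the total peak area, divided by that quotient for wild type in the same arm. Receptor abundance goes in the report too, as withdrawal may shift it. Spare capillaries can cover phosphorylated EGFR, ERBB2, ERBB3, AKT and ERK.

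I also want companion 96-well plates in those media, at 2,000 cells per well. Growth will be viability on day 8 over viability on the day of withdrawal, relative to wild type.

There is little evidence on the best harvest day, and the reason deprivation helps is unproven. S303F is my check: if it overlaps wild type, I can't interpret negatives and will suggest a time course. Variants that repeatedly score above one get reported as activating, with more confidence if they also grow better. For the others, I'll recommend a second system, such as Ba/F3 without IL3. The pilot variants stay undetermined until we have the longer cultures.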